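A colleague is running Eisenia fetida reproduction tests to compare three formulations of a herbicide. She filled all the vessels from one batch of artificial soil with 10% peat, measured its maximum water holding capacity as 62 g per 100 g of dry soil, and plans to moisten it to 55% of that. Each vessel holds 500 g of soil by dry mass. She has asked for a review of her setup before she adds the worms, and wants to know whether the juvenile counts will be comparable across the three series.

Go ahead at 55% of capacity, as planned. Each vessel needs 500 × 0.62 × 0.55 = 170.5 g of water in total, counting the moisture already present and the dosing solution. Mix in the herbicide while the soil is still fairly dry, add the remaining water vessel by vessel, and replace losses so that water content stays within 10% of its target value.

A fixed percentage causes trouble when natural soils enter a test. Worms respond to the suction with which water is held, and fine pores hold it tightly. At 60% of capacity, a fine-textured field soil can be near −1,600 hPa, dry enough to suppress cocoon production. Such comparisons should be matched by matric potential, at about −40 hPa (pF 1.6), which can take roughly 65–80% of capacity in natural soils.

Here, every vessel contains the same batch of artificial soil. With the same packing, equal water content gives equal suction, and the guideline's 40–60% suits this material. Measuring retention curves would add nothing to her comparison of the formulations.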